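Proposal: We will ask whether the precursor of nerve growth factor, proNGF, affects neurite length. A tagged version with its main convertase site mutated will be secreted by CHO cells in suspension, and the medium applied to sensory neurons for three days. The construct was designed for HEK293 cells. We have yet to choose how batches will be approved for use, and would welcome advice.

Review: The design relies on one small change to remove an activity entirely. Such measures often leave a remainder, which a sensitive readout magnifies. Enzymologists meet this when they filter out an enzyme that interconverts sugars: traces probably get through, and keep converting sugars during the next assay.

Here the remainder would be mature NGF, to which sensory neurons respond at low doses. Its effects would be assigned to the precursor.

I cannot say that CHO cells will cut this mutant, but resistance in one host does not guarantee it in another. GDF15 R193A resists processing in SW480 and still gives mature-sized protein in Caco-2, possibly through a second motif. Search all of proNGF, mature domain included, for arginines two residues apart, with those two lying between them. Blot CHO medium from empty vector, wild type and mutant, using an antibody that sees both forms. Approve batches only if mature protein is negligible at the highest planned dose, and otherwise change host or construct.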